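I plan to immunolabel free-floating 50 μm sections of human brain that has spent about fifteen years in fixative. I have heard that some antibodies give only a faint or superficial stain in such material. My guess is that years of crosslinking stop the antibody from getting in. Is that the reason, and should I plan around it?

Plan around it, because some antibodies do label long-fixed human brain that way after one 72-hour incubation. Restricted penetration could be responsible, as could low antigenicity, but neither has been demonstrated. Further primary rounds improve labeling, including at depth, without retrieval or clearing, although nobody can yet credit the fresh antibody over the added time. Keep spare sections. If your first stain is weak, give another section two or three 72-hour rounds in total at 4 °C, each with fresh primary at ordinary dilution, then wash and apply the secondary.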